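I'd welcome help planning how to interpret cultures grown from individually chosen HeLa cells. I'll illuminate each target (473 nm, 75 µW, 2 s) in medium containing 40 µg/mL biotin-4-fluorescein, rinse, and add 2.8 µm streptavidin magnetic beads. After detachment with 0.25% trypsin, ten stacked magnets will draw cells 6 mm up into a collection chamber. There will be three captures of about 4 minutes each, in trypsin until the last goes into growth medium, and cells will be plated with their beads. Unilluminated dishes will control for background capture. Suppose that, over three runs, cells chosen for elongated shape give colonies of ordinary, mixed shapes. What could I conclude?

Let's start with what this kind of capture relies on: cells that tolerate light, trypsin and beads, then grow almost alone. Fragile primary cells might fail those demands, but HeLa is just the sort of hardy line they suit. We deliver only 150 µJ per target, and roughly 12 to 20 minutes in trypsin is tolerable. The beads pull gently and dilute out with division. For damage to explain our result, it would have to eliminate stably elongated cells selectively in all three runs, or alter shape for generations. Both seem unlikely.

Next we ask whether the colonies came from our targets. Background cells would have to supply most of them, so if the unilluminated dishes give almost no colonies, we can set that aside.

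We also rely on shape meaning the same thing before and after. HeLa cells elongate as they migrate and respread after division, while crowding makes them more polygonal. Packing could mask a modest inherited tendency, although a strong one should still show at colony edges.

So, with low background, we can conclude that the elongation we chose was most likely a transient state, and is not stably inherited under these conditions. Mixed colonies do not imply that capture failed. We can firm this up by recording colonies per target and comparing aspect ratios, after sparse replating, with clones from ordinary cells captured identically. I would expect similar distributions, though that would not exclude rare stable variants or a memory lasting a few divisions.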